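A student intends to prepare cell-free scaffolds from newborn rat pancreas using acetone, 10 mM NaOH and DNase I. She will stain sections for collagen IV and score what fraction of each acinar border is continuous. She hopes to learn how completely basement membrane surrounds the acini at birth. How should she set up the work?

Each border she scores is built by the animal and then exposed to every reagent, so a gap could come from either source.

Why can't she trust a mild protocol to leave the borders intact?

In newborn mouse pancreas, this very sequence collapses the matrix and breaks up basement membranes, although the alkali is weak and lasts only about 20 minutes. Collagen still stains, so the damage could pass for biology.

What should she try first?

She should crosslink before extracting, by agitating pieces at room temperature for 5 minutes in 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7, and then rinsing in water. In young mouse pancreas, that preserves structure without preventing cell removal.

How will she know that it suits rats?

Both the damage and its prevention are unproven in rats, so she should also extract matched pieces given only MES. She stains both sets and native pancreas for collagen IV, nuclei and E-cadherin. If the EDC pieces are free of cells and closest to native structure, she adopts the pretreatment.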